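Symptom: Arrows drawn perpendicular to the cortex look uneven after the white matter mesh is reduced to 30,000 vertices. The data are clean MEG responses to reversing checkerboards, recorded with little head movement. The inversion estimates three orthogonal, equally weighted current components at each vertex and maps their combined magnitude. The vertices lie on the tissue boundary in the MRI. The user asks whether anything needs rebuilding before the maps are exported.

Three equally weighted components per vertex mean that orientation is free, so the arrows do not constrain this solution.

They matter when clean data are inverted with each dipole fixed along one direction. In that case, finer white-surface normals shift directions by only about 10°, under the roughly 15° MEG can distinguish, and the useful change is to vectors joining paired white and pial vertices, about 25° away.

Here, the components already span every direction, and rotating their axes leaves the combined magnitude unchanged. Keep the mesh and lead fields, and export the maps as usual.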